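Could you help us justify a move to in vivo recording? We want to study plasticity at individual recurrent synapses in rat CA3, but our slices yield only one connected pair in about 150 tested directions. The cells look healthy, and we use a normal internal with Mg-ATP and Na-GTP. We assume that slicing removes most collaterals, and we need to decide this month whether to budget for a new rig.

Hold off on the rig, because your pipettes may be hiding intact connections. ATP and GTP escaping during approach may suppress transmission even between healthy cells, making roughly 4–5% connectivity look like 1% or less. The evidence is preliminary, so test it yourselves. Interleave your internal with one lacking both nucleotides in separate, matched slices, aiming for 500 directions apiece, and compare connections per direction. Watch for rundown, which would also confound plasticity measurements. Trace filled pairs too. If yield rises and silent pairs often make contacts, lost collaterals are a poor justification for abandoning slices.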